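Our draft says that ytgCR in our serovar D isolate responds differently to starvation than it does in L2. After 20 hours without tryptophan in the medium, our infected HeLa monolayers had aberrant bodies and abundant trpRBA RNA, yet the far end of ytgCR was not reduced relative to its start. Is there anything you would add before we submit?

Hold that claim, because L2 can behave identically. Medium withdrawal can produce both your markers without ytgCR polarity, the downstream loss you sought.

Run both strains in tryptophan-free medium with 120 µM indolmycin to block tRNA charging, initially over hours 8–28 of infection. Include replete and tryptophan-free vehicle controls, and confirm with titrated interferon-gamma. Compare 2^(Ct5′ − Ct3′) across conditions.

Interpret a flat result in your isolate only once L2's ytgCR ratio falls. Evidence outside L2 is lacking, so also check that treatment lowers your isolate's ytgD:ytgA.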